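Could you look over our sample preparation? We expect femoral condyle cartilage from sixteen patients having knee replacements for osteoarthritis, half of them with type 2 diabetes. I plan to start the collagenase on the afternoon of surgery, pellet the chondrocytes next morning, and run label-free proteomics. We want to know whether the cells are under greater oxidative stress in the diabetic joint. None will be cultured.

Make one change above all: fix the cartilage before it meets the enzymes. Live chondrocytes shift hundreds of proteins during an overnight digest, and HMOX1, an obvious marker for your question, comes out roughly a hundred times higher than in cells fixed first. You could easily mistake stress at your bench for stress in the patient.

On the day of surgery, put 1.5 g of fragments into 0.1% paraformaldehyde at 4°C for 2 hours, then rinse with PBS. Give them 1 hour in 0.1% pronase and a night of agitation in 0.1% type I collagenase. Use high-glucose DMEM with 10% fetal bovine serum at 37°C for both. In the morning, wash the released cells and lyse them in 5% SDS buffer. You can expect around 7,000 proteins.

Avoid calling the resulting copy numbers native, since some protein may escape from fixed cells overnight, an idea that still awaits testing. Freeze an undigested piece from every patient, and use it to confirm any stress protein you intend to link to diabetes.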